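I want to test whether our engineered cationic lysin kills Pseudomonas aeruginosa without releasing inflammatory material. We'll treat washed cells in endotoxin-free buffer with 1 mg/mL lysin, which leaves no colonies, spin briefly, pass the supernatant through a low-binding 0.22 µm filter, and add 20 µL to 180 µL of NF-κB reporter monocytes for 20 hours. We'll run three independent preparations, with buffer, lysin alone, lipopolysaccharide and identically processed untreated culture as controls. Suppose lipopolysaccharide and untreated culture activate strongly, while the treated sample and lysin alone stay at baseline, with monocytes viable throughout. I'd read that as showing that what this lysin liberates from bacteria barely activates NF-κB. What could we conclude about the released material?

Your controls dispose of several explanations for a silent reporter. The lipopolysaccharide response shows that the monocytes work, their viability excludes toxicity, and the untreated culture shows that stimulatory material can survive your spin and filter, at least without lysin present.

The lysin itself, though, does more than kill. A cationic protein that crosses the Pseudomonas outer membrane is likely to bind negatively charged lipopolysaccharide, and it goes into the assay with your sample. After the tenfold dilution, you could still have 100 µg/mL, or about 3 µM for a 30 kDa protein. Even 1 µg/mL of lipopolysaccharide would be only around 0.1 µM, so there could be ample lysin to mask it from the monocytes, much as polymyxin B does. The lysin might also dampen their signalling directly. Your lysin-alone control cannot reveal either effect, because it contains no stimulus to suppress.

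The same binding could aggregate released material, which would then be lost in the pellet or on the filter. A low-binding membrane still retains large aggregates, and the untreated culture would not show that loss. Your treated sample would also be quieter than bacteria that were simply shedding material, which fits masking or removal at least as well as it fits clean killing.

You could therefore conclude that the filtrate, with lysin present, barely activates NF-κB, but not that the released material is inherently non-inflammatory. Before claiming that, add lysin at 1 mg/mL to the active, cell-free filtrate from untreated bacteria, and assay it with and without a repeat spin and filtration, alongside matched lysin-free portions at a non-saturating dose. If activity falls, the lysin is hiding or removing the signal, and your baseline result cannot tell you how inflammatory the released material is.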